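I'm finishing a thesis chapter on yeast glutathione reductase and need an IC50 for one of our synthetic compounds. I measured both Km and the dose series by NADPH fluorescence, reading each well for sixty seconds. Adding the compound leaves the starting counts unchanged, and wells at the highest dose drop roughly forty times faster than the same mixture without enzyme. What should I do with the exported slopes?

Analyse them in the standard way. Subtract each matched blank, express the rates as percentages of the solvent control, and fit activity = 100/[1 + ([I]/IC50)^h], where h describes the steepness.

This readout breaks down when a quenching inhibitor meets a reaction so slow that blanks can outrun it. Net rates then turn negative, and product must be measured by chromatography and mass spectrometry. Your fortyfold margin at the top dose, with no loss of brightness, rules that out, so the slopes you already have will serve.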